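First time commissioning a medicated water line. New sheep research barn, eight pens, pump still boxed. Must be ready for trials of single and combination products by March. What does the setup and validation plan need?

The plan needs to prove that every pen receives each active at the right concentration, and to measure how much is drunk. Before unboxing the pump, check its minimum flow, because a few sheep may draw too little for accurate dosing. If so, or if pens need different treatments simultaneously, individual premixed tanks are better.

Install backflow prevention, a filter, pressure regulator, pump bypass and mixing chamber. Use short, opaque, frost-protected lines with flush points, and give each pen a low-flow meter, sampling tap and separate plain water supply. Test the water's pH, hardness, iron and chlorine.

Write acceptance limits first, typically pump delivery within 5% and drinker concentrations within 10% of target over three runs. Weigh stock uptake at low, normal and peak flows, then use salt and a conductivity meter to time arrival and washout at every pen.

Next, hold each product at stock strength in barn water for 24 hours at the coldest barn temperature and look for sediment. Even if it looks uniform, assay every active in the stock and drinkers at the start, middle and end of a dosing day. A poorly soluble ingredient such as trimethoprim can largely drop out while its partner arrives on target, so calculate each dose from its own assay. If one stays low, try weaker stock at a higher pump setting, or another formulation, and retest. Verify cleaning with a rinse assay, repeated over several days because deposits can redissolve.

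Book the laboratory and ethics review now, finish plumbing by January, and reserve February for repeats and a week of baseline water intake to set doses.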